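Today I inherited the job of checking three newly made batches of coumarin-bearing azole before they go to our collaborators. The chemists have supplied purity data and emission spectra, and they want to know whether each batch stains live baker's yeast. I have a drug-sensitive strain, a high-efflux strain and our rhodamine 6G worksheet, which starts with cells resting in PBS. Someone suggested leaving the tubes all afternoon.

I could reject good material by following that worksheet. With *C. albicans*, such probes distinguish sensitive from pumping cells in rich medium, yet stain neither in PBS, even with sugar. That is a narrow basis for predicting baker's yeast, so I'll try both strains in PBS, PBS with 2% glucose, and growing YPAD cultures, using 1 µM for two hours. An afternoon's soak could also mislead me, since an active azole can promote its own uptake, probably by damaging membranes. I'll take timed samples and judge batches before any late jump.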